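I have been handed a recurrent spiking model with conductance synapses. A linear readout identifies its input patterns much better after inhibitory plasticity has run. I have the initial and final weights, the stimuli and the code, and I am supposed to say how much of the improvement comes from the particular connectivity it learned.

I could shuffle the weights, but what would a collapse tell me? Plasticity fits inhibition to each cell's drive, so shuffling could leave heavily driven cells unchecked. Meanwhile, stronger inhibition alone might deliver nearly the whole improvement. I need a network that has the final balance and has never learned.

I'll compute g before and after training: mean peak conductance × decay time × distance from rest to reversal potential, inhibitory over excitatory. Then I'll draw weights from the initial distribution, multiply the inhibitory ones by g_trained/g_initial, and run the same inputs with plasticity off. Drawing from the learned values would just be shuffling again.

Its rates, irregularity, correlations and leading principal component variance should resemble the trained network's. Otherwise I'll adjust g until they do. I'll inspect a within-type shuffle too.

Each frozen network gets a new readout. From held-out accuracies across seeds, I'll report (trained − matched)/(trained − initial) with an interval. Near zero means balance suffices here. A ceiling could hide a difference, so I should also try harder patterns.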